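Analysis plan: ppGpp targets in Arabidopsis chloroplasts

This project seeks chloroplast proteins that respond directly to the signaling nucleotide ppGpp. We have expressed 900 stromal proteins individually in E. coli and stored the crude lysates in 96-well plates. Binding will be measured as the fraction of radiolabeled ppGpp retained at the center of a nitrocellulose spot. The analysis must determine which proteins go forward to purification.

Each spot's signal combines binding by the plant protein with binding by bacterial GTP-binding proteins. Selective targets may therefore miss the cutoff, beyond the reach of follow-up tests confined to hits. We will assay all 900 lysates both without competitor and with 100 µM unlabeled GTP, which should reduce that background.

Proteins more than 2.5 standard deviations above their plate's mean in either separately scored condition will advance, preserving targets that also bind GTP. Because the benefit is sparsely documented, we will count how many candidates found only with GTP still bind after purification.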